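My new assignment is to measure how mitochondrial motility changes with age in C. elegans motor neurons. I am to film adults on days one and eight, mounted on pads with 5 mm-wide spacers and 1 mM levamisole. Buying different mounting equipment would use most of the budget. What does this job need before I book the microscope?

I need to check the paralytic. In fourth-stage posterior touch neurons, 3 mM levamisole gives about twice the moving fraction of drug-free membrane restraint. My adult neurons might respond too. At each age I'll film about 15 worms per condition: drugged, undrugged in the same mount, and undrugged under the gentlest usable restraint. I'll score each animal blind for speed and for moving over total, keeping conditions separate. If restraint matters, I'll minimize pressure and call neither value natural. If levamisole shifts either measure, I'll drop it. Otherwise I'll keep the pads, matching dose and exposure time.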